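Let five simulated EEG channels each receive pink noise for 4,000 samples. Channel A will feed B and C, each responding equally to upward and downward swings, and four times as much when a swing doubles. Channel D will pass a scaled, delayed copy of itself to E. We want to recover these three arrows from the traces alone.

The description implies B(t) = c·A(t−1)² + noise, taking a one-sample delay, and likewise for C. Partial directed coherence (PDC) rests on weighted sums, which cannot represent squares. In networks of this kind it can also report many false arrows despite surrogate testing. Skewed, unequal-variance channels might upset the test, but that cause is unconfirmed.

We therefore need a general measure of dependence. Build a set w of lagged values, adding whichever tells us most about B(t) until nothing useful remains. With I denoting mutual information, calculate

R(A→B) = I(B(t); A's terms in w | other terms in w) / I(B(t); w).

This is partial mutual information on mixed embedding (PMIME), suited to nonlinear coupling that is not band-limited. Unselected channels score zero, so every nonzero R marks an arrow. Repeat for each target with nearest-neighbour estimates and 5 lags, then compare with PDC (100 phase-shuffled surrogates, p < 0.05).

Outcomes differ among labs, so count errors over about 100 runs and an all-linear control. Use PMIME's arrows if it passes.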